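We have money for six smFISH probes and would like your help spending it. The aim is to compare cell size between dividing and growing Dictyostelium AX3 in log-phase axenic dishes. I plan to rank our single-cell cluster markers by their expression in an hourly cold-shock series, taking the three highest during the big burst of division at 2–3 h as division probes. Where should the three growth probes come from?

Take them from about 3 h, the very period you planned to use for division. Growth markers are enriched for genes peaking then, alongside most ribosomal protein genes. Cytokinesis markers from unsynchronized cultures instead match 5–7 h, preceding the second division. Their apparent scarcity before the first hasn't been quantified or replicated, so inspect each candidate's full profile against cell counts. If the profiles agree, order three cytokinesis markers from 5–7 h and three growth markers from 3 h, and verify them in PCNA reporter cells with known times since division.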